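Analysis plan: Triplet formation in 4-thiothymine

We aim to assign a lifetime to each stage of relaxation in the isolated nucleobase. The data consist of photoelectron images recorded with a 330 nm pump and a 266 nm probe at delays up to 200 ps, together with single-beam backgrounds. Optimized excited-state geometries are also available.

Before fitting, we will establish which states are detectable, because even a good fit can omit a slow intermediate that barely ionizes. For each state, particularly triplets lacking low-lying singlet counterparts, we will identify the cation configuration left by removing the excited electron. We will subtract the vertical gap to that cation from the probe energy. Negative or marginal results will trigger extreme-ultraviolet measurements or transient absorption with the same pump. This screen only suggests invisibility, so those measurements will test whether population accumulates. Solution lifetimes will be reported separately.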